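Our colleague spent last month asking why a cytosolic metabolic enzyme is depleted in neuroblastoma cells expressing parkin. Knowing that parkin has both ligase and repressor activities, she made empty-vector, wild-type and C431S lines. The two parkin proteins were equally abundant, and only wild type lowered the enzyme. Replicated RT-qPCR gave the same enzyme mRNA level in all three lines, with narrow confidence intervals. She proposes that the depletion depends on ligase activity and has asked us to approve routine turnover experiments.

Her interpretation is reasonable, and the work should proceed with the existing lines.

The concern with a catalytic-cysteine mutant arises when wild-type parkin lowers the target's transcript. The mutant may lose that repression too, and the resulting rebound in protein is then mistaken for escape from degradation. That situation calls for sending intact parkin out of the nucleus with an export signal. Here, wild type leaves the transcript unchanged, and so does C431S. There is no repression of this target for the mutation to relieve, so an export construct is unnecessary.

She should complete the usual substrate tests in this order.

1. She should measure turnover in all three lines by cycloheximide chase, expressing each normalized band relative to its own starting value. If the enzyme is too stable to follow while the cells remain healthy, a metabolic pulse-chase is preferable. Degradation predicts a shorter half-life with wild type alone.

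2. She should repeat the measurement with proteasome and lysosome inhibitors, applied separately alongside vehicle controls, to identify the disposal route.

3. She should test association with parkin by co-immunoprecipitation, including input samples and a nonspecific antibody control. Brief inhibition of degradation may help preserve the complex.

4. She should immunoprecipitate the enzyme after denaturing lysis and probe for ubiquitin. Denaturation prevents ubiquitin on binding partners from being assigned to the enzyme. The signal should be compared relative to the amount of enzyme recovered.

Faster turnover and greater ubiquitination with wild type, both lost with C431S, would justify reporting ligase-dependent degradation. If the half-lives are equal, she should examine translation next. A claim that parkin modifies the enzyme directly would be strengthened by reconstituting the reaction with purified proteins.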